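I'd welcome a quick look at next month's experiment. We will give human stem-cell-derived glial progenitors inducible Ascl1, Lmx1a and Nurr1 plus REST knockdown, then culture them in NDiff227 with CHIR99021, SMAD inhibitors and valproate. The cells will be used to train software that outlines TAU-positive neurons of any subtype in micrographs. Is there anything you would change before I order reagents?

Your medium becomes a problem when the goal is dopaminergic neurons. With these progenitors and factors, it gives roughly a tenth or less of the tyrosine-hydroxylase-positive fraction obtained in cocktail-free B27/Neurobasal.

Your software, though, needs TAU-positive neurons of any subtype. Overall neuron yield is similar in both media, so switching would bring no real gain in training material, and would leave more dividing cells behind.

Order your usual reagents, induce with doxycycline, and convert in NDiff227 with the full cocktail. Then stain for TAU and collect your images as planned.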